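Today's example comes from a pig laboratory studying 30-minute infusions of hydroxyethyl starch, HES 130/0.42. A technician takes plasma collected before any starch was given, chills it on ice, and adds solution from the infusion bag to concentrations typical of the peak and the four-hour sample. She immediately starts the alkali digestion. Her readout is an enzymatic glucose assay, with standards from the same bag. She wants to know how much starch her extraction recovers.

Before accepting that readout, recall what it counts. The enzymes respond only to glucose units without hydroxyethyl groups. When this starch circulates in a pig, the substituted fraction climbs, and most of the climb is finished by the end of a half-hour infusion. For such samples you would report a total-glucose assay, such as o-toluidine, and expect it to read some 15–30% higher.

Now ask where her starch has been. It went from the bag into cold plasma and straight into alkali. Nothing cleared any of it, and plasma enzymes had practically no opportunity to act. The polymer in her tubes matches the polymer in her standards, so the undetected fraction is the same in both and cancels. Her enzymatic assay is the right tool as it stands.

Here is how she proceeds. First, she completes the hot alkali digestion of the spiked plasma, alongside unspiked plasma and the bag standards. Second, she precipitates the starch with ethanol, hydrolyzes it with acid, and neutralizes. Third, she measures glucose enzymatically and plots the standards' signals against their known HES concentrations. Fourth, she reads each plasma tube from that line, allowing for any dilution. Fifth, she calculates percent recovery as 100 × (spiked result − unspiked result)/concentration added, and examines the replicates at both levels.

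That gives recovery from plasma relative to identically processed standards. If she also wants the absolute loss during extraction, she compares her tubes with an equal amount of bag solution hydrolyzed directly.

Suppose recovery comes out low. She should look for ordinary causes, such as a lost pellet, incomplete hydrolysis or poor neutralization. She needs no second assay and no adjustment for substitution, and raising her values to allow for it would introduce an error. She reports the enzymatic recoveries as measured.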